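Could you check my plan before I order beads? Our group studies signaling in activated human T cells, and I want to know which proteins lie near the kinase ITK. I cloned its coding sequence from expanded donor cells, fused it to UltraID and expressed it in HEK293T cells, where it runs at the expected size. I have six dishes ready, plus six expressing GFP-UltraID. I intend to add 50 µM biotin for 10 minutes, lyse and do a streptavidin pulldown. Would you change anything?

Keep your 50 µM, 10-minute pulse. It can leave a blank blot when the enzyme is inside expanded primary human T cells, which may need 500 µM biotin for hours. Your donor cells supplied only the coding sequence. The labeling takes place in HEK293T cells, where the short pulse normally works, and an overnight incubation would blur the timing and could add background.

1. Leave the cells in their normal medium, and set aside a dish of each construct to receive no extra biotin.
2. Pulse the others at 37°C as planned.
3. Put the dishes on ice and wash several times with cold PBS before lysis, because leftover biotin competes for the beads.
4. Run a little of each lysate on a streptavidin blot. Look for an ITK signal clearly above its unsupplemented lane, with a pattern different from that of the GFP fusion.
5. If you see both, proceed with the pulldown.

Revisit the dose and time if you later move the construct into the donor cells themselves.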